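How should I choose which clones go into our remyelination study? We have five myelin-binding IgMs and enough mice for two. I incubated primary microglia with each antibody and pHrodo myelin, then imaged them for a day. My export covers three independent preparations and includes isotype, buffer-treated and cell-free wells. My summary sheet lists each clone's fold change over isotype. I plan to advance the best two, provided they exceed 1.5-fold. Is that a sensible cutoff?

First recalculate against your buffer-treated wells, because an inactive clone could clear that cutoff. With T for test antibody, C for isotype and V for vehicle, T/C = (T/V)/(C/V). Control IgM can suppress myelin uptake over a day, and a drop of one third would give a clone that does nothing a score of 1.5. A shared denominator preserves the order within a plate, but it cannot tell you whether even your leader deserves mice.

1. Verify that every plate had all three conditions with cells and myelin, matched buffers and no preservatives. Complement should have been available, for example from 0.5% serum without heat inactivation. Otherwise, repeat the assay.
2. Subtract background and integrate each 24-hour curve, ideally from images two hours apart.
3. Work out T/V, C/V and T/C per preparation. Build confidence intervals from the three log ratios, back-transform and report all three comparisons.
4. Shortlist only clones whose T/V interval is entirely above 1. Then require the same of T/C as evidence of specificity. A clone that only beats isotype has not been shown to stimulate, and C/V reveals whether suppression accounts for its score.
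5. Retest the shortlist and isotype at matched doses, such as 20 and 80 µg/mL, testing each vehicle-normalized slope against zero.

Before committing animals, look for loss of enhancement with unrelated membranes and a reduction with Fc blockade. Confirm uptake with lysate CNPase against both controls, bearing in mind that C/V can differ with readout and duration. Cytochalasin D blocks basal uptake too, so it only establishes internalization.

Your isotype may prove neutral, as suppression is documented for just one product in one laboratory. If yours differs from buffer, add another nonbinding IgM. Advance up to two qualifying clones, ranked by T/V, and accept that none may qualify.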